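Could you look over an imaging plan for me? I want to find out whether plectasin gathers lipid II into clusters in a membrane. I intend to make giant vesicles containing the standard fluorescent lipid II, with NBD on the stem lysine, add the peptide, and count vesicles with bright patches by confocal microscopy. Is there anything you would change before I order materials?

With NBD on that lysine, vesicles show no clusters even though plectasin assembles on membranes containing lipid II. The position looks harmless because binding does not need the side chain, but it gives a false negative. Order a custom probe with NBD at the far end of the isoprenyl tail, which does reveal the clusters. Put 0.4 mol% in DOPC giant vesicles and compare 1 µM plectasin with no treatment. Then confirm assembly without dye by atomic force microscopy, using membranes with 1% lipid II and membranes with none.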